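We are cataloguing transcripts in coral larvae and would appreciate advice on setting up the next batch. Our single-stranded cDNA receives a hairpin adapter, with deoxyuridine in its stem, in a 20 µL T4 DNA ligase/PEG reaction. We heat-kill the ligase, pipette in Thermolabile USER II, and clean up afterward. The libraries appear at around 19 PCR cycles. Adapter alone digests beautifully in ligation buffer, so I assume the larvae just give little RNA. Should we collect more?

Your digestion control contains free adapter, whereas your samples contain ligated product in a heated reaction. There, only around one hairpin in ten gets opened, which could explain the late amplification.

Before collecting more larvae, purify ahead of digestion. Top up to 50 µL with water and use a silica column suited to short single strands. Combine the 16 µL water eluate with 2 µL each of 10× CutSmart and USER II (1 U/µL) for 15 minutes at 37°C. Keep your final cleanup and retitrate cycles, expecting severalfold more template despite modest column losses.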